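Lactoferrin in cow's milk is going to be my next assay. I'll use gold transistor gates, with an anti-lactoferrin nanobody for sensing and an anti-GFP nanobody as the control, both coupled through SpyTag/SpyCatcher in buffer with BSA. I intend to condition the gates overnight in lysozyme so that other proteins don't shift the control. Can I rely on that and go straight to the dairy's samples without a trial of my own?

No. The soak is known to work on this control surface with viral proteins in buffer, and that doesn't establish it for milk or my lactoferrin gates.

What I need to prevent is a rise in control potential after contact with nontarget protein, which happens despite BSA and even when the protein seems to rinse off. If lactoferrin lowers my sensing potential, subtracting that rise would add lactoferrin that isn't there. Buffer blanks can't test this, so my trial needs milk proteins.

1. I'll couple one batch and rinse it with coupling buffer and 1× PBS. Some gates will be tested fresh, some after a night at 4 °C in PBS, and some after a night at 4 °C in 10 nM lysozyme in 1× PBS, my first candidate. Each group will include both kinds of gate.
2. I'll wash with 1× PBS, incubate in a 1× PBS blank for 15 minutes, then wash and read in 0.001× PBS. Repeating this gives me the blank variation.
3. I'll apply lactoferrin-depleted milk at physiological ionic strength for 15 minutes at room temperature, mixing every 5 minutes, then wash and read in 0.001× PBS again.
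4. I'll inspect every gate before subtracting, including the sensing gates, since unconditioned ones can fall a few millivolts with nontarget protein. Then I'll add known lactoferrin to confirm the size and direction of the real response.

If fresh controls stay within blank variation, I can skip conditioning. If both soaks remove the shift, PBS will do, and if only lysozyme does, I'll keep lysozyme. If neither works or the blanks drift, I'll examine layer stability and screen other blockers.

I'll then run the dairy's samples with both gates given the chosen treatment, keeping the control traces in view and setting detection three standard deviations beyond the mean control response.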